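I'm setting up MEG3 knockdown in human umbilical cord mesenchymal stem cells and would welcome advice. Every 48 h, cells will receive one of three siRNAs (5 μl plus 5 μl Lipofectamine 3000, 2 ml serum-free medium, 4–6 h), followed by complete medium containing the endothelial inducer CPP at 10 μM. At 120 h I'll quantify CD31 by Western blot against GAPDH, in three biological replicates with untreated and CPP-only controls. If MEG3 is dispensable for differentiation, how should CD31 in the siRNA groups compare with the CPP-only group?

I'll follow CD31 from its induction to the band. CPP supplies the stimulus, but it is absent during transfection. Three rounds, at 0, 48 and 96 hours, remove 12–18 hours of exposure, or 10–15% of the total. That might trim induction, but is unlikely to erase it.

Next, the cells must make the protein while handling lipid, siRNA and serum withdrawal, none of which the CPP-only group experiences. Could that mimic a MEG3 requirement? It would take sustained stress or selective loss of differentiating cells. The lipid dose is ordinary for 2 ml, and each short pulse is followed by recovery in complete medium, so I expect a modest effect unless the cultures visibly thin. Sequence-specific off-target effects are unlikely to recur across all three siRNAs.

CD31 then sits in the membrane until harvest. Detached cells and shed protein leave with the medium, and trypsin could clip what remains, so I would lyse directly in the dish with detergent. GAPDH corrects for having fewer cells, leaving roughly the average CD31 per surviving cell.

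If MEG3 is dispensable, I expect all three siRNA groups to show about the same CD31/GAPDH as CPP alone, and to exceed untreated cells, assuming CPP induces as intended. I would confirm knockdown by RT-qPCR, since failed silencing gives the same picture. I would also add non-targeting siRNA plus CPP on the identical schedule, because any shift shared by all three siRNAs could only be attributed to MEG3 against that control.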